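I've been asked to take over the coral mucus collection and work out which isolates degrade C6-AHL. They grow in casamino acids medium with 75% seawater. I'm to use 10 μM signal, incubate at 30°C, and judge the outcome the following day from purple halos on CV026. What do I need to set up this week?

This medium can make the halo vanish after a day even when sterile. If I add signal to the cultures, I could end up calling the entire collection positive.

I'll use it just for the 24-hour growth, then. After pelleting and removing the broth, I'll put each isolate into 0.5 mL of 1× phosphate-buffered saline plus 10 μM C6-AHL, shake overnight at 30°C, and load the supernatants onto CV026. One tube gets identical treatment without cells. If its halo is strong, I'll score the rest. Otherwise I'll check my reagents and biosensor and rerun.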